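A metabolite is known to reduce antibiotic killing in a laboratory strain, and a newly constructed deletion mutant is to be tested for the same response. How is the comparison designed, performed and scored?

The comparison is a time-kill assay that asks whether the metabolite improves survival less in the mutant than in its parent. Each strain receives four treatments: vehicle, metabolite, antibiotic, and antibiotic plus metabolite.

The deletion is first confirmed by PCR, and growth rates and MICs are measured for both strains. A pilot then finds an antibiotic exposure, often 5 to 10 times the MIC, that kills about three logs. If the strains differ in sensitivity, doses giving matched killing are included, because apparent protection depends on the depth of the kill.

A typical run proceeds as follows:

- Overnight cultures are diluted at least 1:100 in the medium where the effect was established, grown to an OD600 of about 0.2 to 0.3, and split four ways.
- The metabolite is added at its known protective concentration and timing, with pH matched to the vehicle.
- Samples are taken just before antibiotic addition and at about 1, 2 and 4 hours.
- Cells are washed to limit drug carryover, diluted tenfold in series, and plated. Plates are counted after overnight growth and again at 48 hours for slow colonies.
- Both strains are run together on at least three separate days, ideally with two independent mutant isolates.

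Survival is the CFU count divided by that culture's starting count. Protection is log10 survival with metabolite minus log10 survival without it. The result is the difference in protection between strains, reported with a confidence interval and tested as the strain by metabolite interaction in an ANOVA of the antibiotic-treated cultures, with day as a block. Significance in one strain but not the other does not establish a difference. Counts below detection are reported as limits.

Similar protection means the gene is dispensable under these conditions. Reduced or absent protection implicates it, provided complementation restores the response, but one concentration cannot establish a requirement. A mutation can shift the protective dose up or down, as with indole in Pseudomonas, though this may not hold for other metabolites. To check, both strains are retested from about a tenth to twice the usual concentration, with metabolite-only controls, particularly if the metabolite alone affects the mutant's growth. Reproducible protection of the mutant at any dose means the gene is not strictly required, while none across the tolerated doses supports a requirement within that range.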